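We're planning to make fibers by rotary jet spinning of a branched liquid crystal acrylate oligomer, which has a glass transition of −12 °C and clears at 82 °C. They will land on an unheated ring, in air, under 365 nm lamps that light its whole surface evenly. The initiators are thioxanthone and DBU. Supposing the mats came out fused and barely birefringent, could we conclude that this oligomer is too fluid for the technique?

Most people would first suspect a shadowed patch of collector, but your even illumination disposes of that.

I'd look at the fact that your product arrives soft and has to react before it can hold a shape. In any such process, the outcome depends on how fast it sets compared with how fast it flows. Sluggish setting leaves the same puddle as excessive flow, and temperature alters both.

Here the setting is acrylate crosslinking, hindered by oxygen, while the flow merges fibers and lets mesogens lose direction. An unheated ring may simply cure them too slowly, and you would discard a usable oligomer.

So no, that conclusion wouldn't follow. In electrospinning of this chemistry, a collector near 50 °C can improve both fiber definition and alignment, probably because curing gains more from the heat than flow does. The evidence is thin, and for a rotary jet it is only a lead. Test it by spinning one solution onto the ring unheated and at about 50 °C, comfortably below your clearing point, with the light and rotor speed unchanged. Wash both mats in dichloromethane to remove uncured material, then check shape by electron microscopy and alignment by polarized microscopy. If cool collection is the obstacle, the warm mat should be more distinct and more birefringent.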